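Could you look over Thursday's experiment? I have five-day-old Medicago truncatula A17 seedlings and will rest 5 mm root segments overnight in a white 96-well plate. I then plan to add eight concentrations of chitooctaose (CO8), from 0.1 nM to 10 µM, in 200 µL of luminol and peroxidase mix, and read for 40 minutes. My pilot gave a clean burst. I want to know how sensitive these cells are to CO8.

Your roots' chitinases could destroy half the dose in the first ten minutes or so, making sensitivity look too low. Split the plate into two complete series. Give one 1 mM acetazolamide for 30 minutes beforehand, and also put 1 mM into its CO8 mix so that inhibition lasts through the read. Give the other matching solvent at the same pH. Protection should raise the burst, so fit separate maxima after subtracting the respective blanks. Report both EC50s, as their difference is hard to predict, and treat the protected one as your better, though still apparent, estimate.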